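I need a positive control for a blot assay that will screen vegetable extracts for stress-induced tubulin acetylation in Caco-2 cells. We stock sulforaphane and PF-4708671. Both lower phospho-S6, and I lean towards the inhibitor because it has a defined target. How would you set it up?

I would try sulforaphane first, because the inhibitor could move your control the wrong way. Despite their shared effect on phospho-S6, sulforaphane increases acetylation in mouse fibroblasts, whereas PF-4708671 decreases it in unstressed PC3 cells.

Caco-2 cells may differ from either, so test the compounds in neighbouring wells against matched vehicle controls. An adjustable first condition for the inhibitor is 10 µM for 3 hours. Probe phospho-S6 plus acetylated and total tubulin. Diverging acetylation with phospho-S6 suppressed by both rules out the swap. If sulforaphane raises acetylation, adopt it as your control.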